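A hasty observer would call the mice with shorter strides the weaker ones. Yet after spinal cord compression, the group that walks worse can swim faster, probably because it feels more pain and treads guardedly. When a measurement responds to two traits, a group can stand out for the wrong one.

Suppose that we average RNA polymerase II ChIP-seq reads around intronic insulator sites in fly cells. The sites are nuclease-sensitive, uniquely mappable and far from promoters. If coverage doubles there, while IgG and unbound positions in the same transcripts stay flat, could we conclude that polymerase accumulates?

Read counts also answer to two things, protein binding and DNA yield, so generously yielding sites can look occupied. Coverage corresponds to stride, occupancy to strength, and accessibility to pain. Open chromatin probably fragments and is recovered more readily, so we might report polymerase that isn't there.

We could claim only read accumulation of undetermined origin. At mammalian intronic CTCF sites, input chromatin, sampled before immunoprecipitation, can itself rise two- to threefold despite flat IgG and control sites. In flies this is a suspicion to check. Sequence matched input to similar depth, profile it at both sets of sites, and test whether ChIP reads per input read differ. Equal ratios mean no detectable enrichment. If the insulators' ratio is higher, check that an input dip isn't responsible, then confirm occupancy with an independent assay.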